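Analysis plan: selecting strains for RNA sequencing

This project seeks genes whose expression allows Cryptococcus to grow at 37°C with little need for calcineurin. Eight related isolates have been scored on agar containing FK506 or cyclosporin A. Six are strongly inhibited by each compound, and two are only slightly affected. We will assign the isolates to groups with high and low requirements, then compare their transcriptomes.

Grouping directly by drug score could attribute expression differences to calcineurin independence when they reflect drug tolerance. Separate binding partners and sensitive relatives do not ensure that either compound fully inhibits a tolerant isolate. We therefore expect larger defects from deletion and will assign groups genetically.

1. Each isolate will contribute two independent catalytic subunit deletions, with native locus complementation where feasible. Neither tolerant isolate will stand in for the other, since the expected discrepancy is not broadly established.
2. Fivefold spot series will be read after 48 hours at 24°C and 37°C. An untreated mutant losing n spots against its parent will be scored as roughly 5^n-fold impaired, allowing for its 24°C defect.
3. Mutants growing worse than their drug-treated parents will flag probable incomplete inhibition.
4. Triplicate shaken cultures will be monitored at both temperatures for up to 96 hours, because superior mutant growth on agar may not persist in liquid.

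An isolate enters the low requirement group only if its mutants grow well in both formats. If none qualifies, we will redesign the comparison before sequencing.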